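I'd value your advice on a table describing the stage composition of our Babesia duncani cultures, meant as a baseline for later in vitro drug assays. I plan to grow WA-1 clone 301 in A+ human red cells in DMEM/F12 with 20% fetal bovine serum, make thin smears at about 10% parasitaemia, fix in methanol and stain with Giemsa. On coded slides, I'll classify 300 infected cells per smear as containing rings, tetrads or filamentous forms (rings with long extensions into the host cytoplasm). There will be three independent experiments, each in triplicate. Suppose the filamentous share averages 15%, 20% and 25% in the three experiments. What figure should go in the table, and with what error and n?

Giemsa staining of thin films was developed for blood parasites, notably malaria. It relies on flat, anucleate host cells and on parasite structures that survive methanol and take up stain. Babesia duncani in human red cells meets those conditions. The finest extensions could escape detection, but the category is defined by long, visible ones, so this should have little effect on a baseline scored consistently.

Culture conditions might encourage filamentous forms. That would matter for a claim about natural infection, but this table describes cultures for use in vitro. Even an entirely culture-induced form belongs in it, provided the drug assays use the same conditions.

The independent unit is the experiment, since triplicates and individual cells only refine each experiment's estimate. The mean of 15%, 20% and 25% is 20%. The sample standard deviation is √[(25 + 0 + 25)/2], or 5 percentage points, and the standard error is 2.9 points. The standard deviation is more useful here because it describes variation between runs.

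The table should give filamentous forms as 20 ± 5% of infected cells (mean ± SD, n = 3 independent experiments), with a footnote specifying triplicates, 300 infected cells per smear and about 10% parasitaemia.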